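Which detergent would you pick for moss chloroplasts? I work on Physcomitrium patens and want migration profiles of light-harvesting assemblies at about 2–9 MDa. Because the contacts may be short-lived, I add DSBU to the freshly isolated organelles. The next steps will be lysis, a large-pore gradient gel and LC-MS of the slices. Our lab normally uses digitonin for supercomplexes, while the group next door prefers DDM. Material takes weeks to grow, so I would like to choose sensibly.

Start with 1% SDS. Those two detergents suit untreated membranes, but after DSBU, digitonin extracts poorly and DDM gives you mainly things below your range. Your assemblies now have covalent support, so prioritize getting them into solution.

Use 1 mM DSBU with 10% final DMSO on a suspension containing 0.3 µg chlorophyll per µL. After two hours at room temperature, double the volume with 2% SDS in 50 mM imidazole (pH 7.0), 50 mM NaCl, 2 mM aminocaproic acid and 1 mM EDTA. Give it 20 minutes on the bench and two minutes at 20,000 × g, then load supernatant worth 20 µg chlorophyll.

Skip Coomassie entirely, and make the cathode buffer 0.1% SDS. Program a 45-minute ramp to 100 V followed by an 18-hour ramp to 460 V.

This has only modest backing, all from Arabidopsis, so spare some moss for a detergent comparison and a DSBU-free SDS lane. Score summed iBAQ and cross-links in your target slices, even if staining is pale. Native markers may misjudge the sizes, so call them apparent.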